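Read hastily, a clean Schellackia sequence from lizard blood means that only this parasite is present. Yet Hepatozoon may be there too, outcopied with the very primers designed for it. In general, a primer's intended range doesn't tell you which template will dominate a mixture.

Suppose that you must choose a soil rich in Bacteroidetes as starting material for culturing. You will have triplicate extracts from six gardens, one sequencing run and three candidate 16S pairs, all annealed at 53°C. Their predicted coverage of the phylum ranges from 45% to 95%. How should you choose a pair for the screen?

Here again, a mixture is judged by its copies, and whichever members multiply fastest crowd the rest.

- The soil phyla correspond to the parasites.
- Database coverage corresponds to the intended target.
- Read share corresponds to the dominant sequence.

You need quantities, however, so a second detection test won't suffice. Inflated reads could send you culturing from a mediocre soil.

Predicted coverage cannot reliably say whether a phylum will read high or low, and even the 45% pair could exaggerate Bacteroidetes. Score each pair by both weighted scores and plain mismatch counts, which may reflect sequencing better. Sequence identical extracts with all three, and measure Bacteroidetes as a fraction of total bacteria in them by qPCR. Favour the pair that agrees reproducibly, counting overshoots as well as shortfalls against it.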